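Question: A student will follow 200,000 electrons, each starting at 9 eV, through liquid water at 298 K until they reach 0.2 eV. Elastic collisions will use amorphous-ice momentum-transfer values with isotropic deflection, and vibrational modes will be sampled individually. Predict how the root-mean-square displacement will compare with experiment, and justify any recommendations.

Model answer: The calculation assumes that a coefficient obtained in one phase holds in another. Handling such a coefficient consistently cannot remove a bias that comes from its source.

Isotropic deflection is the right partner for momentum-transfer values, yet those from ice can be too small for the liquid. Electrons then hold their course too long, so the displacement may be several times the 7–8 nm inferred from radiolysis. The discrepancy is unexplained and evidence varies among laboratories, so this prediction needs checking.

The student should substitute liquid-derived elastic mean free paths and the angular distributions that accompany them. Enlarging the ice values about twentyfold might match radiolysis, but can still fail at lower and higher energies. The student should therefore compare the 9 eV result with the radiolysis separation, and add runs below 2.5 eV to compare with photoinjection distances.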